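Can a control do part of the treatment's job? Some DNA damage assays include inhibitors that stall repair, leaving breaks that can be counted. In differentiated airway cultures, for reasons unknown, the standard dose damages the controls too, narrowing the range left for a test chemical.

In yeast, D-serine seems an ideal blank for its mirror image, the nutrient L-serine. Yet at high doses both extend lifespan, the D form more weakly and by an unknown route. In both fields, a control that moves toward the expected result makes the real effect look small.

**Exercise**

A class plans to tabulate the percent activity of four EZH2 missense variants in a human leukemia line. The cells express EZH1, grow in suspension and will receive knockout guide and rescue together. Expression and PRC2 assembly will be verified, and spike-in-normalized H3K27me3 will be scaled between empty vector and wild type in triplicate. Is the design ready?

**Solution**

Everything rests on one supposedly inactive comparator, whose own activity would be charged against each variant. Empty vector resembles D-serine in looking inert, and resembles the inhibitor control in starting high. It retains extra methylation, probably because the related enzyme EZH1 fills in. The table would then understate any variant less active than wild type, the weakest most severely.

There is no dose to turn down here, because the excess follows from a protein's absence. EZH1 levels rise when EZH2 is removed and fall when even an inactive version returns. The class should therefore add a catalytically dead rescue, Y731F, and make that 0%. They should sort it to the same near-endogenous expression, verify assembly, blot EZH1 in all arms, and tabulate 100 × (variant − dead)/(wild type − dead), giving empty vector its own row.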